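A lipid researcher would naturally assume that plasma at −80 °C stays as it was collected. Yet over months, apolipoprotein F slips off the low-density lipoprotein particles that carried it, so assaying those particles understates the original amount.

An enzymologist might similarly trust refrigerated urokinase precursor, the nearly inactive form of a clot-dissolving enzyme. Within a month it gains activity, probably through cleavage by urokinase itself. By different routes, both materials drift from their starting state under respectable storage conditions.

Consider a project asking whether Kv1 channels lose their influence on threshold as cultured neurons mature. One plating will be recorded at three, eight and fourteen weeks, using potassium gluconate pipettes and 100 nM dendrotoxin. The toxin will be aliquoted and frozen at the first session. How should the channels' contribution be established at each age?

Here the reagent grows older alongside the cells. Like the plasma and precursor, it is presumed constant, so any decline in its strength would pass for a developmental loss of Kv1 function.

Sparse evidence indicates that dendrotoxin can weaken within weeks despite recommended handling. The cause is unidentified, and whereas detached apolipoprotein can be measured and added back, lost block cannot be reconstructed.

Dissolve new toxin for each age. Accept a null from stock older than about four weeks only if that batch still works on a known responder. Compare averaged spikes at matched interspike voltage, since even responsive cerebellar nuclear neurons lower their threshold by just 1.5 to 4 mV.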